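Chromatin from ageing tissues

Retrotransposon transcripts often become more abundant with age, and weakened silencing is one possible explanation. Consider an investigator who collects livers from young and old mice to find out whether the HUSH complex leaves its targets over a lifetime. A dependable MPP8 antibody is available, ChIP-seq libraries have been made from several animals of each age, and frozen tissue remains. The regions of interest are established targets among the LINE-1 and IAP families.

Profile TASOR, the defining HUSH subunit, at both ages with a validated antibody or endogenous tag, and take occupancy from its log2(old/young) signal. Report MPP8 changes separately for sites with and without TRIM28, keeping LINE-1 and LTR elements apart. MPP8 also binds independently of HUSH, especially at TRIM28-bound LTRs such as IAPs, so it can accumulate on an established target that HUSH is leaving. This behaviour is known from mouse embryonic stem cells, and comparing the two subunits will test it in liver. Without TASOR, HUSH occupancy at TRIM28-bound sites remains unresolved.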